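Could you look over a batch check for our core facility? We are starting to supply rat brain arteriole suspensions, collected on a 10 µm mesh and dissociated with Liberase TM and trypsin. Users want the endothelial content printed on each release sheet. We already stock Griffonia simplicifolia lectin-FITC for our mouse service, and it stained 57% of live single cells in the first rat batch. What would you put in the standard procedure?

Base the endothelial figure on CD31. Although your lectin marks mouse brain endothelium, in this rat preparation it binds vascular smooth muscle and leaves CD31-positive cells unstained. Your 57% is probably muscle, and printing it as endothelium could overstate that content twofold or more.

Support for this pattern is limited and laboratories disagree, so validate it first.

1. Co-stain an aliquot with lectin-FITC and anti-CD31-PE. Look for two separate single-positive clouds. Substantial overlap rules out using lectin alone for muscle.
2. Include anti-CD11b on another fluorophore to exclude myeloid cells.
3. List endothelium from the CD31 gate. List muscle as 100 × (lectin-positive, CD31-negative, CD11b-negative cells) / (all live single cells).
4. Sort that lectin population and run quantitative RT-PCR against whole cortex and the pooled CD31/CD11b-positive fraction. Require enriched Acta2 and Myh11, with depleted endothelial, myeloid, glial and neuronal markers.

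Until that passes, the sheet should say "Lectin-positive cells, presumptive vascular smooth muscle (%)". Require a fresh co-stain for any new lectin, enzyme or disease model.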